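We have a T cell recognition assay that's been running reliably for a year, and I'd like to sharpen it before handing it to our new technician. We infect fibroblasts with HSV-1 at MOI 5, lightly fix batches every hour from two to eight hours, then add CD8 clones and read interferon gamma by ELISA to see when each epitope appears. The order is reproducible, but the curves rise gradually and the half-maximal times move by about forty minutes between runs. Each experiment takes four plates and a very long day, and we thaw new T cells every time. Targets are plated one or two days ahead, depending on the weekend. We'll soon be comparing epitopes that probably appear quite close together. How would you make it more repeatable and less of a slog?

I'd first fix the plating interval and density, as these are the likeliest source of drift. Always plate 24 hours ahead, and use one large frozen batch of each clone, rested overnight.

The gradual rise partly reflects cells starting HSV expression hours apart, even after synchronised entry. Bind for an hour at 4°C, wash, add warm medium, and keep plates warm while sampling, since cooling delays onset. Pilot MOI 20 against 5, and 39°C against 37°C. Both can narrow onset, but heat may alter antigen presentation, so adopt them only if your curves steepen and the epitope order holds. Compare close epitopes on the same targets, reporting half-maximal times relative to a reference clone. Include peptide titrations, because a more sensitive clone makes its epitope look earlier.

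To cut the work, sample half-hourly around the rise, keeping just one baseline and one plateau point. Refrigerate washed, fixed targets and add T cells the next day, after one comparison with fresh targets. Freeze supernatants and batch the ELISAs.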